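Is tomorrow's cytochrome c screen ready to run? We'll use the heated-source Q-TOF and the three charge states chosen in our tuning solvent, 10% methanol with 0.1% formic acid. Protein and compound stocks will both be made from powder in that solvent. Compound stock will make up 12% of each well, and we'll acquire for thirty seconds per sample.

A stock fraction that large catches my eye, because windows can miss when samples bring in a solvent that the tuning solution lacked. With DMSO stocks, 5–15% can lower the charge of even acid-unfolded protein, despite DMSO's low volatility, by two or three near 15%. Findings vary by lab, so anyone using such stocks should check the envelope at their actual concentration.

That effect requires the extra solvent to be present, however. Your stocks are made in the tuning solvent itself, so adding 12% leaves the solvent composition unchanged. You have already chosen your charge states in the mixture you will spray. Keep those three and run the plate as planned.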